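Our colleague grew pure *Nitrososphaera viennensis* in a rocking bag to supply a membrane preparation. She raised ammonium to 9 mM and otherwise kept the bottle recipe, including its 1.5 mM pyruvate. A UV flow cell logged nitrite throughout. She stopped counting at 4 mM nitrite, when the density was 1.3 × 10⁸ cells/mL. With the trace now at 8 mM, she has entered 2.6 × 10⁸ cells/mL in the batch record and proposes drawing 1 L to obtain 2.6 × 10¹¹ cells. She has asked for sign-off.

Multiplying nitrite by an early yield is the customary estimate, but it assumes that cells are still being made in proportion to the ammonia oxidized. This medium makes that doubtful. Pyruvate is destroyed as it neutralizes the cells' peroxide, and the bag received only 1 mol for every 6 mol of ammonium. When that protection gives out, the population can stand still beneath a smoothly rising nitrite trace. The proposed liter could contain little more than half the intended cells.

I recommend the following before sign-off.

1. Measure the present density by counting, or by fluorometry of extracted DNA calibrated against qPCR. Replace the entry in the record with that value.
2. Divide the cells gained since the last count by the 4 mM of nitrite gained. Compare this with the early yield, normally about 3–3.5 × 10⁷ cells/mL per mM. A much lower figure means that growth has fallen behind oxidation.
3. Bring total pyruvate to at least half of total ammonium. This is the essential correction. For 9 mM ammonium, the total is 4.5 mM, so add 3 mM now and put the full amount in future bags from the start.
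4. Only about 1 mM ammonium remains, so substantial regrowth will require feeding. Accompany each additional 1 mM with 0.5 mM pyruvate.
5. Verify recovery with further counts, and inspect for bacterial contamination, which extra pyruvate promotes.
6. Size the draw from the final measurement. If the preparation cannot wait and no count is possible, assume 1.3 × 10⁸ cells/mL. That means taking 2 L, plus a margin for handling losses.

The ratio is a practical guide with limited support, and the peroxide explanation has not been checked in this bag. Counting through to the end of the next run will show whether the revised medium keeps cells and nitrite in step.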